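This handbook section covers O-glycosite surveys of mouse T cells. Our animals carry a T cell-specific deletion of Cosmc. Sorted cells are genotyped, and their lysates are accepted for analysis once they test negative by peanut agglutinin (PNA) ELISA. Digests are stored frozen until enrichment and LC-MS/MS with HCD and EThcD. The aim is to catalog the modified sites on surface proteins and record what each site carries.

Cells without Cosmc still have the gene for core 1 synthase, C1galt1, because Cosmc encodes only its chaperone. They make mostly Tn, but can retain minor core 1 that MS detects in PNA-negative material. The evidence is limited, comes from cultured cells and differs among labs, so establish whether it applies to these mice.

1. Record the disrupted gene. If the project requires cells free of core 1, use a C1galt1 deletion and verify the glycans, since that removes the enzyme itself.

2. Enrich with Jacalin. It captures both Tn and core 1, whereas VVA favors Tn and can exclude core 1 before measurement.

3. Include both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable serine and threonine modifications in the first search. This step matters most, because a Tn-only search drops every peptide bearing core 1 and yields a misleadingly uniform catalog. Let the two coexist on a peptide, and set the modification cap high enough to cover all its sites.

4. Unless the digest was desialylated, screen for m/z 274.092 and 292.103. These indicate NeuAc, so add forms with +291.0954 Da per residue when they occur.

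5. Examine each core 1 candidate for the HexHexNAc ion at m/z 366.140 and a precursor 162.0528 Da heavier than its all-Tn counterpart. Weak matches need support beyond a search score.

6. Assign positions from EThcD. One galactosylated core 3 has the same mass as core 1 with a separate Tn, so precursor mass cannot decide. Enter unresolved positions as ambiguous.

7. Review the spectra for leftover hexose increments, which reveal glycoforms the search missed. Record abundances as approximate because ionization varies with glycoform.

8. File the sort purity with the results. Cells that escaped deletion can also contribute core 1.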